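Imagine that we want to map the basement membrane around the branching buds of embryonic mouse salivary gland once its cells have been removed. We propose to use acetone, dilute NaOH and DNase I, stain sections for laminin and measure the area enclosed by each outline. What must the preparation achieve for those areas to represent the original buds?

A stained outline records where the matrix lies after processing. Its area therefore reflects both the original bud and any deformation along the way.

Bright staining cannot separate those contributions. In embryonic and newborn mouse pancreas, these reagents leave laminin present while the structure collapses, even with brief, dilute alkali.

It follows that any reinforcement must precede extraction and must still let the cells out. The carbodiimide EDC, which bonds carboxyl groups to amines, meets both conditions in young mouse pancreas. Neither the collapse nor the protection is established for salivary gland, so the pancreatic recipe is our starting point and needs a control.

We therefore agitate glands for 5 minutes at room temperature in 5 mM EDC in 0.1 M MES, pH 4.7, giving matched glands MES alone. With water rinses between steps, both sets receive 30 minutes of acetone, 10 mM NaOH until transparent, and 30 minutes with 500 U of DNase I at 37°C.

Finally, we stain for laminin, nuclei and E-cadherin, and measure areas in the preparation that loses its cells while matching native gland in structure.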